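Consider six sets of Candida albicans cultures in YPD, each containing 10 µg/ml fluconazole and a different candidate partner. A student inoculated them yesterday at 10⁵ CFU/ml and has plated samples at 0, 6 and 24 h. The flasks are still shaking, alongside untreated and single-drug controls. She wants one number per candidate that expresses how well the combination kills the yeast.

A viable count reflects both death and division. Write L(t) for log₁₀(CFU/ml). Suppose it falls at k logs per hour until time T, after which survivors multiply at g logs per hour. Then:

L(72) = L(0) − kT + g(72 − T).

Samples from the initial decline measure k but reveal nothing about g. Two partners with identical early slopes can therefore finish far apart. Even one doubling every seven hours restores about two logs in two days.

Rearranging gives a score that includes both processes:

Net kill = L(0) − L(72) = kT − g(72 − T).

She should therefore plate washed cells on drug-free agar again at 48 and 72 h, and rank by net kill, taking three logs as fungicidal. The regrowth term is estimated by L(72) minus the lowest L, which she should report against replicate variation.

One colony from 100 µl represents 10 CFU/ml, so measurable kill stops at four logs. Blank plates are ties and do not prove sterility. This simple model does not explain why survivors recover, and she should sample longer if the curves look likely to cross.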